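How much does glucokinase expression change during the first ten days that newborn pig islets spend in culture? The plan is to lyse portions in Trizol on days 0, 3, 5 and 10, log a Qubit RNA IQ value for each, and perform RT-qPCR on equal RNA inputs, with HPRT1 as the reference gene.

Let N be the number of copies of a transcript in the input, and f the fraction still able to yield the amplicon. With perfect doubling,

Ct = constant − log2(N) − log2(f).

Halving f thus adds one cycle, exactly as halving expression does. Normalisation cancels this only if target and reference suffer equally, which cannot be assumed. Comparing days therefore requires adequate, similar integrity.

Day 0 is expected to break that condition, since these islets then give an RNA integrity number (RIN) near 2 to 3. IQ cannot verify the condition, because it can remain acceptable precisely when RIN is low. What evidence exists, and it is limited, shows poor amplification in those cases, favouring RIN.

Hence, measure RIN on a Bioanalyzer for all extracts before reverse transcription. For a stable reference at equal input, N is roughly fixed, so raw HPRT1 Ct plotted against RIN shows where f begins to fall. Exclude samples beyond that bend. If this eliminates day 0, report the glucokinase change from day 3 to day 10.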